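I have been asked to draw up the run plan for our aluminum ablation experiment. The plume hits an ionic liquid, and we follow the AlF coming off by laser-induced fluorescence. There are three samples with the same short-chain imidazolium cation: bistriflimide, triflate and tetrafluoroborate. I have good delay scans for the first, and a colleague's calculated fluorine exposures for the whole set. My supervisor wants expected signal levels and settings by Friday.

The anion changes from sample to sample, which means I cannot scale my scans by those exposures. Triflate looks like an easy substitution because its CF₃ groups are about as accessible as bistriflimide's, yet I should expect a signal ratio r of just 0.07–0.10. It may trap aluminum by coordinating more strongly, though that is unproven. For tetrafluoroborate I will pencil in 0.9–1.3, well above what its exposure suggests.

So triflate sets my schedule. Matching the reference's signal-to-noise takes 1/r times as long if signal shot noise limits me, and 1/r² if background does. At the low end, that means about 14 or 200 times longer, so I need to measure our background first.

I will begin near 42 J/cm² at 532 nm, interleave bistriflimide at that same fluence, and integrate each delay scan only until just before AlF returns from the walls. My starting ratios come from a single apparatus, so I will replace them with our own after the first session.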